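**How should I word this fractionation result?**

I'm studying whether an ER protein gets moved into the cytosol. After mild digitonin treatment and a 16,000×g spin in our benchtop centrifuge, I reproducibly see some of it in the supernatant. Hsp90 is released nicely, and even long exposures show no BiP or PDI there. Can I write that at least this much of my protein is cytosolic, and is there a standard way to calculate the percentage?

**Best answer**

You can say "at most," referring to the free protein you extracted. A benchtop spin removes bulk ER but leaves little vesicles floating, and their contents blot just like cytosolic protein. Your BiP and PDI controls detect ruptured ER, yet can miss those vesicles entirely.

Borrow an ultracentrifuge and give the supernatant 30 minutes at 100,000×g and 4°C, saving some beforehand. Probe every fraction for ERGIC-53, which should be gone from the cleared sample while Hsp90 remains. Next, digest both supernatants with trypsin, trying 0.3 mg/ml for an hour at 4°C. Whatever disappears without detergent was exposed. Whatever disappears only after adding Triton X-100 was enclosed.

For the percentage, match cell equivalents and take 100 × cleared supernatant / (cleared supernatant + both pellets). This counts soluble protein only.

You might keep most of your band or lose all of it. Evidence on this is limited and qualitative, so only testing your protein will tell. To claim it came from the ER, also show something like signal peptide cleavage.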